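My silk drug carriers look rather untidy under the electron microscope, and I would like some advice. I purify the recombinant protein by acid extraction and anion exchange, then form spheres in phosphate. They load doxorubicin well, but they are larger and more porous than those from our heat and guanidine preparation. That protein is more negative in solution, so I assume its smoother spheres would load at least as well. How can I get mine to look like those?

Precipitate your stock with 20% ammonium sulfate, dissolve it in 6 M guanidine thiocyanate, and dialyze into 10 mM Tris, pH 7.5. Expect smaller, smooth spheres, but treat only a portion, because their charge and loading remain untested. Solution charge is no reassurance: untreated acid silk can yield spheres roughly twice as negative as the heat route's, carrying substantially more doxorubicin. Compare spheres from treated and untreated stock for zeta potential in 10 mM NaCl and overnight drug uptake per milligram. Convert the rest only if loading stays acceptable.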